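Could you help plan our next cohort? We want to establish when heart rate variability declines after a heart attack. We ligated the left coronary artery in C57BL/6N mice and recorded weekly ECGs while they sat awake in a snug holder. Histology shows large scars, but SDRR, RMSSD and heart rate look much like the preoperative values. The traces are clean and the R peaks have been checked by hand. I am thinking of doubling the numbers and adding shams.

Your preoperative values came from C57BL/6 mice under restraint, so they were probably near the floor already. Sympathetic drive seems to dominate in that setting, and even extensive infarcts can leave both indices unmoved. Doubling the cohort would give them no more room to fall.

Keep the shams, but change to a C57BL/6 × 129 F1 such as B6129SF1/J. Expect around four times the starting SDRR and nearly three times the RMSSD, with a possible decline of 60–80%. Pure 129 mice are also highly variable but are prone to ventricular rupture. Use males and females aged three to six months.

Test the choice before operating, since other groups' experience is mixed. Put hybrids and a few C57BL/6N mice through your intended acclimatisation and collect ten-minute ECGs in the same holder. You want a severalfold separation. Next, give atropine at 0.5 mg/kg plus propranolol at 1 mg/kg intraperitoneally and record again ten minutes later. Look for the separation to close, because RMSSD will roughly halve in either background regardless of suitability.

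Calculate group sizes from the hybrids' baseline spread and a conservative effect. The large decline comes from a single laboratory, without sham controls and with lines differing in Cre dose. Then allow for roughly half the infarcted animals dying: buy 2.5 males or two females for each survivor required, revising as you learn your own losses.

Record infarcted and sham animals at 3, 7, 14 and 28 days. On day 1, surgery and buprenorphine confound the ECG, and RR intervals run about 15–20% longer.

Do not take a steady heart rate as evidence of steady autonomic tone, either. A chronically infarcted heart beats more slowly on its own, which may conceal sympathetic acceleration. Finally, if you are tempted to keep your present strain, habituation is untested as a remedy, and telemetry can also show no change.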